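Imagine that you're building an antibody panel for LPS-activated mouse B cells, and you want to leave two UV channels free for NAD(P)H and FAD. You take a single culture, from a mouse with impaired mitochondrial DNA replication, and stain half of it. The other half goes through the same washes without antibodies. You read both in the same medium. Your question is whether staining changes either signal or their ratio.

You may remember that such mutants can show a higher FAD/(NAD(P)H+FAD) ratio than controls while respiring less. That matters when you infer respiration across genotypes, where labs disagree and you would test the direction yourself.

But look at our tubes. They hold the same cells, and we're asking only about antibodies. So gate live cells identically, take each channel's median, and compare stained with unstained, including the ratio. If they agree within replicate variation, keep the panel. If they shift, find the responsible conjugate and replace it.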